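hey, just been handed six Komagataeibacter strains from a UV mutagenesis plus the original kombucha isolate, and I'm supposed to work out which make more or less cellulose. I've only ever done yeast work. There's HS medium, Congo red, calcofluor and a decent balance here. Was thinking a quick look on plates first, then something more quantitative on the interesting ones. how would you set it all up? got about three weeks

With only seven strains, I'd weigh the cellulose from all of them and run the plates alongside. Dyes readily reveal nonproducers but can miss moderate differences, and dry pellicle weight is easy to measure.

Spend the first week on starters. Streak on HS agar at 28 to 30 °C, allowing three to five days, then grow three colonies per strain in separate static HS cultures for about three days. Freeze stocks in 20% glycerol straight away. Unlike yeast, these shouldn't be grown shaking, which selects cellulose-negative variants. Many cells sit inside the pellicle, so vortex hard to release them and use the liquid as inoculum, matching OD600 as well as the clumps allow.

In week two, inoculate each starter at 5% into 25 mL HS at pH 6. Use identical jars or flasks with breathable covers, since yield depends heavily on surface area. Leave them for seven days without moving them, or the pellicles may sink. Start a second set two or three days later as your repeat.

From the same starters, spot 5 µL onto HS with 40 µg/mL Congo red and, separately, 200 µg/mL calcofluor, with the parent on every plate. After three to five days, producers should look redder or fluoresce more brightly under long-wave UV.

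In week three, rinse the pellicles and heat them in 0.1 M NaOH at 80 °C for an hour to remove cells, repeating until pale. Wash in water until neutral, then dry at 60 °C to constant weight on preweighed baking paper, as they stick badly. Expect tens of milligrams, so pool pellicles or scale up if your balance doesn't read to at least 1 mg.

Report grams per litre and percentage of the parent. Check the final medium pH too, because a low producer may simply be turning more glucose into gluconic acid. If one is unusually acidic, retest it with mannitol in place of glucose.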